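Dear colleague,

Even 65 °C can be too warm for a membrane protein in the detergent SDS. Much of it may aggregate into a tidy blot band that resembles a natural modified form, leaving the real monomer looking scarce.

Sugar-bearing peptides suffer differently in a mass spectrometer. They can shed sugars, probably while being sprayed and dried, so large forms are undercounted and small ones inflated. Both methods alter the population that they are supposed to deliver, which brings me to your kinetics.

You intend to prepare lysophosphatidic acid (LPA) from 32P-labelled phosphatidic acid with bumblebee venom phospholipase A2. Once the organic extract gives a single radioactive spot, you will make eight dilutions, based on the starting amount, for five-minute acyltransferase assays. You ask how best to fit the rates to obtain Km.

Your concentration axis assumes that material passes through a reactive treatment with only one change. Further changes would drain the intended form, with your digest acting as the hot detergent or spray does. Commercial honeybee enzyme can produce unlabelled monoglyceride, probably through phosphatase contamination, and I would suspect yours until checked. You would then have less LPA than plotted, inflating Km.

One radioactive spot cannot certify amount or composition, so settle those before fitting. Compare a digest and a no-enzyme control with a monoglyceride standard, using hexane/diethyl ether/acetic acid, 60:40:1, and primuline staining. Purify the LPA on a preparative plate, assay its phosphate, and fit the Michaelis–Menten equation to concentrations derived from that measurement.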